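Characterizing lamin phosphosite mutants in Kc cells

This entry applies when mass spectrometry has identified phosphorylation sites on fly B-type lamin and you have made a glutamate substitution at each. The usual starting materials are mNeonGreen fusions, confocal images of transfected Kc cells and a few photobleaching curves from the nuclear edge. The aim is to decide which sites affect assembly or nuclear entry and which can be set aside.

The signal at the nuclear edge comes from lamin built into the lamina and from lamin held on the membrane by its farnesyl group. A mutant that assembles poorly can therefore look normal in both position and mobility.

1. Clone wild type and every mutant in two forms, with the CaaX motif intact and with its cysteine changed to serine. This is the essential step, because blocking farnesylation removes the support that can disguise a defect.
2. Compare mutant with wild type within each form, in Kc cells at similar expression. Anchor loss alone reduces rim targeting.
3. Score about 200 cells per construct at both 24 and 48 hours, because nuclear accumulation is gradual. Record a cell as nuclear or cytoplasmic if that compartment holds at least 75% of the signal, and otherwise as mixed.
4. Bleach rim, nucleoplasm and cytoplasm separately so that you compare equivalent pools. Use free mNeonGreen as a mobility reference. Calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach), and estimate diffusion as w²/(4t), where w is the circular spot's radius and t is the recovery half-time.
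5. Test assembly away from membranes and endogenous lamins, since either may hide a fault. Leave purified protein at 0.1 mg/ml in physiological buffer for one hour, then spin for 20 minutes at 12,000 g. Compare the soluble share with those of wild type and a known nonpolymerizing mutant. A pellet may contain filaments or aggregates.
6. Read both forms together. A defect confined to the unanchored form points to compensation by the anchor, although cytoplasmic buildup could mean poor import or poor retention. With anchored data alone, record that no difference was detected and that anchoring could conceal one.

The evidence for masking is narrow, so check each site instead of assuming it. Lamins without CaaX need no pairing. Take care with lamin A, which requires farnesylation to mature and then loses its anchor.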